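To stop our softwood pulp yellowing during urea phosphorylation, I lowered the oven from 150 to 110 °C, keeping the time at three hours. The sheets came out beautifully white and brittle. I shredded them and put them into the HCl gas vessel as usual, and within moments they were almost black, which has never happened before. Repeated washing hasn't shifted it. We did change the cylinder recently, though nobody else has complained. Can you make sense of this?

The cooler bake is the likely culprit. Urea melts at about 133 °C and decomposes far faster at 150 °C than at 110 °C, so your sheets probably still held most of it. That would explain their appearance, since little had reacted to cause yellowing and crystallised reagents make pulp brittle. Undercured, unwashed pulp can blacken almost instantly in HCl gas, apparently through urea or its breakdown products, though the mechanism is unclear. That won't wash out, so I'd write off this batch.

The cylinder is a distant second, although a disturbed regulator could be delivering gas faster. One small run should settle it. Expose about 0.2 g each of untreated pulp, unwashed 110 °C sheet, and thoroughly washed and dried 110 °C sheet in separate dishes:

- If only the unwashed sheet blackens, leftover reagent is responsible.
- If both treated samples darken, wash longer, check that they are dry and admit the gas more slowly.
- If even untreated pulp blackens, have the regulator and lines checked and try another cylinder.

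You can stay at 110 °C, which is gentler on the cellulose, but allow roughly two to three days with ventilation. Weigh periodically and stop when the slow mass loss that follows drying levels off, since further heating browns the pulp. It can then go in unwashed, but test a pinch first and cure longer if it blackens.

Alternatively, dry the impregnated sheets at 60 to 80 °C, then return to 150 °C in a single layer with good ventilation. Tackle the yellowing by shortening the cure, comparing 20, 40 and 60 minutes with your usual three hours. Shorter cures also leave urea behind, so wash with warm deionised water until the conductivity is low and steady, then dry, shred and test a pinch in the gas.

On that route, choose the shortest cure that gives the charge you need by conductometric titration. Any remaining 110 °C sheets probably carry little bound phosphate, but you can still cure them at either temperature provided you haven't washed them.

If you need material quickly, go back to your original recipe. Slight yellowing is normal and often lessens on washing.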